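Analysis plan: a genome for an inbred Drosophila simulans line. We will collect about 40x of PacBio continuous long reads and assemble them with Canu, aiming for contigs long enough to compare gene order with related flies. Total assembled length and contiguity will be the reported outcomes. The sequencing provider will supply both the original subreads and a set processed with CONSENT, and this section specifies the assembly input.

Run Canu on the original subreads, with its own correction stage enabled. The provider's processed set looks like a saving, but letting CONSENT replace that stage shrinks NGA50 more than tenfold in real Arabidopsis and simulated C. elegans data, and we will not gamble on flies being different. Prior correction can also break up miniasm assemblies. If we add that assembler, we will therefore run it on corrected reads and, separately, on raw reads followed by polishing, and retain whichever version does better on contiguity and base accuracy.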